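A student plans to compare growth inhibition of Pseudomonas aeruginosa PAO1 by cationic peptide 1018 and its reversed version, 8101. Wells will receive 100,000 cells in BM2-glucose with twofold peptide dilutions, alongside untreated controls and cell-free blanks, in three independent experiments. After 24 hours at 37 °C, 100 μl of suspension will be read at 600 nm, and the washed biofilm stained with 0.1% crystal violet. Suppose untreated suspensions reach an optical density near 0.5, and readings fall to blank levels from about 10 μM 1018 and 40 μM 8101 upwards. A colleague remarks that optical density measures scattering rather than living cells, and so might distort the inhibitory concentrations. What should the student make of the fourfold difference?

I first ask what the scattering objection would require. Dead cells and peptide aggregates can add turbidity, which would make inhibition look weaker, but these wells fall to blank levels. Conversely, survivors can be invisible, since the starting inoculum is itself below detection. That prevents a claim of killing, but growth inhibition only requires that the population fail to reach the density of the controls. Changes in cell size or shape could shift intermediate readings, yet could hardly make a culture near 0.5 look blank.

Next I wonder whether one peptide moves cells onto the plastic, or into clumps that escape the sampled suspension. That error wouldn't necessarily cancel between peptides. However, it would have to hide nearly all the growth across two dilution steps, which seems unlikely, and the crystal violet stain would reveal a large shift into biofilm.

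I also consider whether the nominal concentrations are comparable. Reversal preserves mass, composition and nominal charge, so counterion and water corrections should be similar. Batch differences of a few tens of percent would not explain a factor of four.

I would take the result at face value: 1018 inhibits PAO1 growth about four times more potently than 8101 in BM2-glucose, with inhibitory concentrations near 10 and 40 μM at 24 hours. Twofold dilutions make that ratio approximate, but a reproducible two-step gap supports a real effect of sequence order. Viable counts are needed only if the student also wants to claim killing.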